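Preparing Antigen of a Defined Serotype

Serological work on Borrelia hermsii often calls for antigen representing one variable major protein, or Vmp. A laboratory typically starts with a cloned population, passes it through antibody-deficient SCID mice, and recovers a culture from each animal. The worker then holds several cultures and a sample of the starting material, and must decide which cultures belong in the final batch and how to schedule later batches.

Harvest as early as the required yield allows, and minimize outgrowth afterward. Antibodies select among serotypes, but the gene conversion that generates them is spontaneous. In a SCID mouse the founder survives and new variants join it, so most cultures taken on day 10 should be presumed mixed.

Multiplying the switching rate by the number of generations suggests a few percent of variants at most. This estimate assumes equal growth and is an unsafe guide to what typing will show, for reasons that remain unsettled.

Set the harvest day by typing a pilot time course. Day 3 is a sensible first candidate, although the expectation of undetectable switching at that point derives from immunocompetent mice and is untested in SCID mice. All of this timing guidance rests on narrow evidence.

Type the inoculum and retain its DNA as the standard. For each culture, amplify the vmp expression locus and compare intact and digested products with that standard on one gel. Provided digestion is complete, additional bands, or fragments whose lengths add up to more than the amplicon, point to a mixture.

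Next, read the sequencing traces for superimposed peaks, since a best match identifies only the dominant sequence. Resolve uncertainty with deep sequencing or cloned amplicons. The probability that n clones include a variant of frequency f is 1 − (1 − f)^n. Five clones thus overlook a 20 percent variant about a third of the time.

Finally, pool the cultures that satisfy the assay's purity requirement and confirm the Vmp by immunoblot. When too few pass, move the harvest forward, or reclone by limiting dilution and retype. Cells expanded entirely in medium also switch and need the same checks. Recombinant Vmp suits work demanding strict specificity, whereas a mixture may be acceptable in an assay that does not distinguish serotypes.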